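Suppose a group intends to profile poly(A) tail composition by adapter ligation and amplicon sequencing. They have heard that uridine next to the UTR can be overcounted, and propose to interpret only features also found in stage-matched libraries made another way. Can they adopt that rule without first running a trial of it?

Yes, because the rule follows from how reads arise. A measured frequency reflects the RNA, the method's bias and sampling noise. More reads shrink only the noise, so revealing bias requires changing the method. For sea anemone c-mos and cyclin, other methods give much less first-position uridine, with the odds favouring an amplicon overcount.

For each transcript and method, divide uridines at each position by tails reaching it, using genome-checked junctions. The second method has biases too, so its value is no final answer. Adopt the rule, and leave disagreements unresolved.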